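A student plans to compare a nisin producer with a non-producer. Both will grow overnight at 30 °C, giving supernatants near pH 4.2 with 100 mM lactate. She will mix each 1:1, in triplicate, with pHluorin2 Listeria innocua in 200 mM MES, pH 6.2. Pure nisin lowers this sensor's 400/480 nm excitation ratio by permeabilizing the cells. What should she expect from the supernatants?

Any prediction here extends the behaviour of a pure substance to a mixture. That extension fails when the rest of the mixture obstructs the measurement. A purified DNA repair enzyme, for example, readily cuts its test DNA, while nuclear extract containing it may hardly do so, probably because other proteins occupy the DNA.

The student's nisin comes with acid and lactate, which her negative control also contains. Their effect has to be learned from this particular sensor, and remains unexplained. The ratio may stray in either direction, so the producer could appear harmless or the non-producer damaging.

She can expect no dependable contrast, because such supernatant can dim pHluorin2 and erase both peaks in spite of the MES. She should adjust both samples to pH 6.2 with NaOH, incubate with cells for 30 minutes, and read 520 nm emission at 400, 440 and 480 nm excitation. The producer should then give the lower ratio, but she may interpret it only where F440 lies below the mean of F400 and F480.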